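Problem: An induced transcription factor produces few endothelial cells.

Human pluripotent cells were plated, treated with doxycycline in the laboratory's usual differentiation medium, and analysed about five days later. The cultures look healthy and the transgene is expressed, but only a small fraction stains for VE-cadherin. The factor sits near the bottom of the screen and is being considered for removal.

Rejecting it now could blame the factor for its culture conditions. SOX17 positivity can rise roughly tenfold with sparse replating alone, while ETV2 can convert about three times better in plain DMEM/F12 than in LaSR basal.

Repeat the induction in those two media and mTeSR. For each, compare untouched wells with cells reseeded on day 2 at about 18,000 cells/cm², keeping doxycycline exposure and growth factors equal. Rank only after seeing both comparisons. Replating evidence is limited, so let the paired wells show whether your factor and line benefit.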